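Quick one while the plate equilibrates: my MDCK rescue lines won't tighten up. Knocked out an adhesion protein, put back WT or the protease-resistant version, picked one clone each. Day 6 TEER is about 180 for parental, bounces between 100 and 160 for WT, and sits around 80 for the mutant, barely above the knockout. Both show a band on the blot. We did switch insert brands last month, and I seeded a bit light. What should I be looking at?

Look first at clonal variation and uneven expression. Even WT isn't rescuing reliably, so you can't judge the mutant from one clone.

- Stain the filters for your protein, ZO-1 and nuclei. A blot hides negative patches, and a few leaky areas can sink TEER. If expression is patchy or mismatched, use pools sorted to near parental levels, or at least three clones per construct.
- If you see gaps, light seeding or the inserts may explain the scatter. Seed all four lines at about 250,000 cells per square centimeter on both brands, matching membrane material and pore size, and read daily until they plateau.
- If the mutant is confluent and evenly expressed but stays inside the cells, suspect folding or trafficking. If it reaches junctions and still fails across clones, the substitution may impair adhesion, so try a gentler one. Before concluding that cleavage is required, see whether inhibiting the protease also keeps WT cells leaky.

For today's reading, subtract a blank insert of the new brand, multiply by membrane area, and keep temperature and electrode position consistent. Then fix those same filters for staining, so you can match each reading to its monolayer.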